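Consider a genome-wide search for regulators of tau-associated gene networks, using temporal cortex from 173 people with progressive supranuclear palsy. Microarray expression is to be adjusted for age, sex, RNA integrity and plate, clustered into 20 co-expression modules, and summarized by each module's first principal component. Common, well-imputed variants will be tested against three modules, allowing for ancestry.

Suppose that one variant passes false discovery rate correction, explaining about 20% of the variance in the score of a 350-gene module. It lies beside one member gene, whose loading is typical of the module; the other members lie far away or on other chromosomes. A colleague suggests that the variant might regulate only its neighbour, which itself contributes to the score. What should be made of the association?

The colleague's concern has a logical basis. The neighbour is part of the score, so a variant that changes its expression must move the score a little, even if no other gene responds. The question is whether that could amount to 20% of the variance.

With 350 standardized genes, a typical weight in the first principal component is about 1/√350, or 0.05. The component's own spread is much larger, because it adds together hundreds of correlated measurements. If it captures roughly a third of the module's variance, its variance is about 120 and its standard deviation about 11.

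Now take the extreme case, in which the variant determines all of the neighbour's expression. Its contribution to the score would have a standard deviation of about 0.05, against 11 for the whole. Squaring that ratio gives roughly 0.002% of the variance, about ten thousand times less than observed. Even a much less coherent module would leave an enormous gap.

A local effect could account for the result if the module were tiny, if the neighbour dominated the component, or if many members sat at the same locus and shared its regulation. Here the module is large, the loading is ordinary and the other members are scattered. Recomputing the score without the neighbour would leave the association essentially unchanged.

The variant might still act directly on that gene alone, with its product then influencing the others. That would be a real effect on the module, and it makes the neighbour a sensible candidate mediator. As with any discovery hit, the 20% estimate is likely to be somewhat inflated by selection.

The result should be read as an association with the shared expression of the module, worth taking forward to replication. The neighbour's own contribution to the score cannot explain it.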